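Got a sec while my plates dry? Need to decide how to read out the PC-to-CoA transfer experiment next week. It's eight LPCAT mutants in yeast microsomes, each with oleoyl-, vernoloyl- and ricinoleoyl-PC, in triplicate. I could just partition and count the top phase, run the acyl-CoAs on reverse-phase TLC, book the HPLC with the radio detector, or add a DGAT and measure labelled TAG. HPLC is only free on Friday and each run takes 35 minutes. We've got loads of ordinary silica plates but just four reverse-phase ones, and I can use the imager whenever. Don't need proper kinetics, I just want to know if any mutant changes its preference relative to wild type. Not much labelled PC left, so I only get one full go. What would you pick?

I'd partition, count the top phase with its BSA interface, and image the chloroform phase's free fatty acids on silica plates. Yeast thioesterases hydrolyse nearly all ricinoleoyl-CoA even with BSA, so acyl-CoA alone can invert the preference. Vernoloyl-CoA may be lost too, so check it with empty-vector microsomes if you can.

With wild type you have 81 samples, about 47 hours of HPLC and a squeeze on four reverse-phase plates. DGAT would add its own acyl preference.

Wash the top phase three times with chloroform, since free acids carry over, and pool the washes for TLC. For each PC, include empty-vector blanks and blanks with excess DTNB, which scavenges CoA and exposes phospholipase activity. Omitting CoA isn't enough, since thioesterases regenerate it from any added acyl-CoA. First, spare a few wild-type tubes to check background and linear range.

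Transfer is acyl-CoA plus free acid minus blank, in dpm, divided by specific radioactivity. Compare each mutant's ricinoleoyl/oleoyl and vernoloyl/oleoyl ratios with wild type, which cancels expression differences, but distrust counts near background.

Count half of each resuspended top phase, double the result, and freeze the rest for reverse-phase confirmation.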